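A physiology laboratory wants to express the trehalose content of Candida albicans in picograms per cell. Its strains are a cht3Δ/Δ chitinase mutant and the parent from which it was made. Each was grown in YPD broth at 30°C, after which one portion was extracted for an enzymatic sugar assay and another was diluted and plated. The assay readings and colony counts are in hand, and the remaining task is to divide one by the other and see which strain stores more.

A colony arises wherever one viable particle lands, however many cells that particle contains. An extract, by contrast, receives trehalose from every cell.

Suppose a sample holds N live cells, each containing an amount q, joined into particles averaging m cells. The assay measures Nq, while plating reports N/m. Therefore:

Apparent content per cell = Nq ÷ (N/m) = mq.

The ratio between strains is correct only if their values of m match. In YPD broth they do not, because daughters lacking Cht3 stay attached to their mothers at both 30°C and 37°C. A mutant with three times as many cells per particle would seem to store three times as much sugar. Sonication may leave those connections intact, and they persist in stationary phase.

The useful way to control m is through growth conditions, since the defect is not evident on nutrient-poor Winge agar at 30°C. This leads to the following procedure for both strains.

1. Streak on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) and grow for 24 hours at 30°C.
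2. Restreak on a fresh plate and grow for 14 hours at 30°C.
3. Harvest from the surface, wash, and resuspend in PBS. Add no broth subculture, and do not substitute liquid Winge, which can induce filaments.
4. Inspect a few hundred particles per strain and calculate m as cell bodies divided by particles. Use broth-grown mutant as a clustered control.
5. If both strains show mostly singles and budding pairs, with similar m, assay and plate the same suspensions. Divide the apparent content by the measured m to obtain q.

Step 4 matters because the evidence for normal separation is limited and qualitative. Trehalose also varies with nutrition, so these values describe plate-grown cells and cannot correct the earlier broth readings. State the medium and growth phase alongside them.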